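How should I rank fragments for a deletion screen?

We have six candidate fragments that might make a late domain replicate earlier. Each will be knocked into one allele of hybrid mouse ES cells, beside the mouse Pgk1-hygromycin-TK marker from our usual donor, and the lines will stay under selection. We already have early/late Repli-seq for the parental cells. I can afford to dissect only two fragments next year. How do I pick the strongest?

The usual approach is to rank each knock-in against the parent, but that credits the fragment with whatever the marker does. Mouse PGK driving a short hygromycin-TK transcript can itself advance a late domain, so you could spend next year dissecting an inert fragment.

Rebuild the donors with human PGK, which supports selection and rarely shifts timing in mouse ES cells. Confirm the species by sequence. Keep its transcript short, terminated and directed away from long genes, because human PGK can also advance timing when it drives a long transcript.

Add a seventh line carrying only the marker at the same site. With biological replicates, compute log2(early/late) per allele in 50-kb bins. The advance is (edited allele minus homolog) minus that difference in the parent. Test individual bins and average over the domain.

The promoter contrast rests on one locus, so confirm that your marker-only line stays within replicate variation. Then rank by mean advance. Check all lines by allele-resolved nascent RNA sequencing, and if a winner raises transcription, excise its marker and remeasure before committing.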